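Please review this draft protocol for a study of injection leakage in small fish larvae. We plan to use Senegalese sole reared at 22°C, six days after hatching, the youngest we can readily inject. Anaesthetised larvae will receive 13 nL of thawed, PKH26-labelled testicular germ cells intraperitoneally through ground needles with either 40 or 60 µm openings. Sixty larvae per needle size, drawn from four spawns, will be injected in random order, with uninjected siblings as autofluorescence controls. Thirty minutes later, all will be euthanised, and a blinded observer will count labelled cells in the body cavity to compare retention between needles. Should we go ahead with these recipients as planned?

I need to know whether these larvae can give a fair comparison of retention over thirty minutes. For germ-cell transplantation I would normally worry about recipient age, immune rejection and whether the gonad is still receptive to colonisation. Those matter over days to weeks, and none can affect this endpoint. Sole also undergo a drastic metamorphosis, but at six days they should still be symmetrical, pelagic and transparent enough to examine.

Size is more relevant. A volume of 13 nL corresponds to a sphere about 0.3 mm across, which is appreciable in a larva roughly 3 to 4 mm long. I would expect some distension and backflow, but leakage is the subject of the study, both groups receive the same volume, and the team can readily inject at this age. Older larvae might leak less without making the comparison any more informative.

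Could the needles differ for reasons other than leakage? Dissociated germ cells are around 10 µm or smaller, so both openings should pass them without much shear or clogging. The bores will need different injector settings, but that is part of delivering the specified 13 nL. Settling and deterioration of thawed cells could change the dose during a session, and random injection order spreads that drift across both groups.

For counting, gut contents and pigment may fluoresce, which the uninjected siblings address. PKH26 can transfer to host cells, but little transfer should occur in half an hour, and cells need not remain viable to report physical retention. Blinding protects against biased scoring. Sixty larvae per group should detect a difference of about half a standard deviation, and four spawns keep the result from resting on one family.

I find no recipient-related risk likely to distort the needle comparison, so I would go ahead with the six-day larvae as planned.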